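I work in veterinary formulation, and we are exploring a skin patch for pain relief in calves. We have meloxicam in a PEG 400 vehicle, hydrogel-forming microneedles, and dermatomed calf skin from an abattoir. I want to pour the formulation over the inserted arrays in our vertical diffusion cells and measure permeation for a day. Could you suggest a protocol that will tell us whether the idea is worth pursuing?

The usual first attempt is a perforated weight resting on the array. Unfortunately, the needles can back out under it before tissue water has swollen them. PEG 400 will not do that job, so you could abandon a workable product because of empty receivers.

Make a stiff steel grid part of the clamped cell instead. Attach your skin to the underside of a 0.5 mm spacer ring, leaving the array space to expand inside it. Back the skin with dental wax and press the needles home for 30 seconds. Position the grid, then the donor, and tighten the clamp across all the layers. Finally, pour in about 1 mL and seal.

Keep the receiver at sink conditions, collect the first sample within 15 minutes, and dose some unpunctured skin for comparison.

The limited evidence comes from newborn pig skin, so check insertion and spacer fit on calf skin first. Methylene blue should mark every needle position. If a blank cell shows only an imprint and unswollen needles, correct the retention before judging meloxicam.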